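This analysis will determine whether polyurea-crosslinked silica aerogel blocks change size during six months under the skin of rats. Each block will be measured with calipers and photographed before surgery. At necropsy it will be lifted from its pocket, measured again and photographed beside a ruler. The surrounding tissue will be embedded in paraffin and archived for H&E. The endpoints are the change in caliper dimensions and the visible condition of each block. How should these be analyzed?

Analyze the caliper readings and photographs in the ordinary way, as paired observations of each block before implantation and at retrieval.

Preparation can create a false impression that this aerogel has disappeared, but that happens on microscope slides. In 5 µm paraffin sections it readily detaches from poly-L-lysine, silane and Superfrost surfaces early in H&E, which is why such sections belong on egg albumin-coated glass. Both endpoints here come from the whole block at necropsy, before any slide is involved. Slide adhesion cannot affect them, so they require no special coating or retention check.

For each block, subtract the starting length, width and thickness from the corresponding final values. Express each difference in millimeters and as a percentage of the starting value. Report the mean changes with 95% confidence intervals, treating the rat as the experimental unit. Use the same calipers and measuring positions on both occasions.

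Compare the paired photographs for cracks, chips and fragmentation, and tabulate these by animal. Report size and condition directly from the retrieval records.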